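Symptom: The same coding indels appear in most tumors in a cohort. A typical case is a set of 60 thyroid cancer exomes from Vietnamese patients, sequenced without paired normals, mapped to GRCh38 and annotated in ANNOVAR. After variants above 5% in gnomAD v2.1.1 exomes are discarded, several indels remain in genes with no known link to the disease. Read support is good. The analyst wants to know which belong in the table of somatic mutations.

A population database can have no record of an allele that most people carry. A frequency filter passes such alleles, and good read support cannot distinguish them from tumor mutations. Lowering the cutoff will not help when there is no entry.

To fix this, replace the old exome release with the current one first. Annotate normalized calls with ancestry-matched frequencies, and do not convert empty fields to zero. Add gnomAD genomes, ExAC, 1000 Genomes and a Vietnamese panel, then discard variants exceeding 5% in at least one source.

To verify the cause, apply each exome release to the same input and calculate 100 × (new removed − old removed) / old removed. A gain of tens of percent is plausible, although it is not established for every population or pipeline. See whether the suspect indels changed from missing to common, and check their quality flags and allele numbers, since database artifacts also cause removals.

If an indel persists, search another regional panel. Treat it as possibly inherited when over half its carriers show allele fractions of 40–60%. Confirmation requires the patient's normal tissue.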